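Picture a dish of cells turning green when nobody has cut their DNA. Their reporter should light only after an added nuclease cuts it and the cell mends it. But a drug can raise the glow unaided, perhaps by causing breaks, and you miss that it also inhibits repair.

Now picture timing an enzyme's closure with a molecule that seizes the closed form. A mutation slows the chemistry after that molecule binds, and you wrongly announce sluggish closure. Both times, what you changed has tampered with how you see.

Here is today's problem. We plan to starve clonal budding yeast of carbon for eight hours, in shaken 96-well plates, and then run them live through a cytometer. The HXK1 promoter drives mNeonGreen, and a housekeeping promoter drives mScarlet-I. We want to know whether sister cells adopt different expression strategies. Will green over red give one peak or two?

Ask whether starvation, like the drug and the mutation, can get at the signal without going through the process we care about. It can. Our counterpart of that trapping chemistry is the fluorophore's ability to shine. You couldn't deduce this, but losing glucose makes only some yeast cells very acidic. Probably as a result, mNeonGreen goes dim, while mScarlet-I carries on, however alike their tabulated pKa values look. So expect two peaks, even if the promoter behaves identically in every cell. You could announce an expression strategy that doesn't exist.

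Would swapping colours help? No, the acidic cells would just read high. Put mScarlet-I behind HXK1's promoter, check its response to a known stimulus, and divide by forward-scatter height, leaving out doublets and budding cells. Starve a constitutive red strain too, and make sure it gives you one peak.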